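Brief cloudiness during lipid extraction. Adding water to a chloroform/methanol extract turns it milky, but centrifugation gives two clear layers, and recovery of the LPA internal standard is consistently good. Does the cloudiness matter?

No, the cloudiness is normal. Adding water makes the chloroform/methanol mixture separate into two phases, initially as tiny droplets that scatter light. Centrifugation merges them, and two clear layers with consistently good internal standard recovery show that the extraction is working, so carry on as you are.

If the collected layer turns slightly hazy on standing or chilling, a little dissolved water has usually come out of solution. Bring it back to room temperature and spin again, or clear it with a few drops of methanol before drying.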